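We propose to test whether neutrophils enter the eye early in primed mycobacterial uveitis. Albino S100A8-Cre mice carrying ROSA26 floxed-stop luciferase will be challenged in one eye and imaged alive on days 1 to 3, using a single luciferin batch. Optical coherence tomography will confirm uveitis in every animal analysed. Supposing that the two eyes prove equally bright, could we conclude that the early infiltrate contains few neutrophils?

Most reviewers would ask whether induction had simply failed, but tomography of every animal disposes of that.

My concern is that absence would be inferred from a reading that pools the organ with the tissue around it. When those surroundings can emit too, a real local increase may disappear into their brightness and variability. Equal readings then show only that the method cannot tell the sites apart.

In this line, exposed skin glows even before induction. Living mice show no reliable acute difference between eyes with an infiltrate of nearly 80% neutrophils, although the inflamed globes glow once removed. Masking by skin is a plausible but untested cause, and neutrophil oxidants or proteases might also impair luciferase. Either way, the authors could declare the commonest cell in the infiltrate to be scarce.

I recommend LysM-Cre for the live imaging. It is nominally less specific, but on the limited evidence available it provides the contrast in the intact animal that S100A8-Cre lacks. Because it reports myeloid cells generally, any claim about neutrophils should rest on ocular flow cytometry.

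The authors should subtract fellow-eye flux from challenged-eye flux and divide by head fur flux at every session, since background is high and unsteady. A pilot should show this value exceeding baseline and sham values around day 2. If any confirmed uveitis still gives no contrast, they should image the globes stripped of periocular tissue, where a newly visible difference would point to masking.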